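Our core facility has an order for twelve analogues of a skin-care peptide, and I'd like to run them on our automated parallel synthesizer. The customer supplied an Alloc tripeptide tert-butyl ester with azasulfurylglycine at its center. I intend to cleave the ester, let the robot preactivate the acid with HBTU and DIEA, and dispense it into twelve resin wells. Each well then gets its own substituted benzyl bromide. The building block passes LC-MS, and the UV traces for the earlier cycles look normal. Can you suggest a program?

Your building block still has hydrogen on its sulfonyl-bound hydrazide nitrogen. Once activated, it may shed two residues, leaving mainly the Alloc amino acid attached in every well. A base-free cycle is no cure, as the fragment can also cyclize.

Block that nitrogen at the bench first. Stir the ester in aqueous dioxane with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate, for one hour at 0 °C and eighteen at room temperature. Budget for losing about a third by the end of chromatography. Then release the acid with 1:1 TFA/dichloromethane for 90 minutes.

Program an 18-hour coupling in DMF with acid, diisopropylcarbodiimide and HOBt at 1.25 equivalents apiece. Follow it with acetic anhydride capping, then two half-hour deprotections in 20% piperidine. Set an 18-hour alkylation in DMF with bromide and 40% aqueous tetraethylammonium hydroxide at 3 equivalents apiece.

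This behavior is documented for only one peptide family, so pilot a single well. Take cleaved samples for LC-MS after coupling and alkylation, since UV traces cannot establish identity.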